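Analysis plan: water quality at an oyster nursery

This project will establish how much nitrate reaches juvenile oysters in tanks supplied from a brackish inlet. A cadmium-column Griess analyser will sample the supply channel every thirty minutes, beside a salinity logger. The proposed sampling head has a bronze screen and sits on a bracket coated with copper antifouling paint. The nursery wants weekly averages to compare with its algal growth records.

A Griess reading reflects nitrate only if the diazonium intermediate survives long enough to become dye. Bronze and antifouling paint release copper, and thiols and chloride in brackish water seem to stabilise it as Cu(I), which attacks that intermediate. The mechanism has not been measured directly, but copper intakes can cost more than half the signal while leaving believable trends.

We will therefore sample through 0.45 µm polyethersulfone in a plastic head, mounted well away from the paint, and renew the filter routinely. No safe separation is known, so timed bottle samples from farther along the channel will be checked for a salinity-dependent shortfall in the analyser.

The proposed head will be reconsidered only after two tests against the plastic one. The first uses fresh channel water at low, middle and high salinity. The second uses nitrate in artificial seawater with 8 mg/L glutathione as the thiol. Both include thirty minutes of standing, and both require 100 × (proposed/plastic − 1) to be zero within replicate scatter.

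Good recovery from clean standards or Cu(II) spikes will not count, because cadmium systems can pass those while failing on site.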